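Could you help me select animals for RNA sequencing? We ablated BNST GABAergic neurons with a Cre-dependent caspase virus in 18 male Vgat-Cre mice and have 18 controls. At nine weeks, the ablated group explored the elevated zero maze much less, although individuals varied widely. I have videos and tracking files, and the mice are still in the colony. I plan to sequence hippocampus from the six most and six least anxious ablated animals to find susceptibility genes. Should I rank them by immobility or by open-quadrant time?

Postpone tissue collection, because either ranking might sort your mice by how recently they had a seizure. Chronic loss of BNST inhibitory neurons can produce epilepsy within one to two months, and a move to new surroundings appears to provoke attacks. A seizing or postictal mouse could score as your most anxious. Seizures also strongly alter hippocampal transcription, so you could obtain a convincing gene list for the wrong trait.

1. Have someone unaware of group review the videos, including transfers. Use modified Racine stages: 1 for facial movements, 2 for head nodding, 3 for unilateral forelimb clonus, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. Check the colony log for unexplained losses.
2. Fit both groups with frontal and parietal skull screws and a cerebellar reference. After recovery, acquire EEG at 1 kHz with synchronized video for several home-cage days.
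3. Keep recording through transfer and testing in an unfamiliar apparatus. This step matters most, since footage misses subtle seizures and home recordings cannot show what the test provokes.
4. Set detection thresholds from baseline and control traces. Inspect every immobile bout for spikes and for high-amplitude discharges followed by flattening.
5. Report seizure incidence, then calculate scores from the whole session and again without the periods from seizure onset to EEG recovery. Express exploration as a fraction of the time retained.
6. Compare the two rankings. If your extremes follow seizure burden, drop the susceptibility design. Even stable rankings could reflect chronic epilepsy, and a short clean recording leaves sporadic or deep seizures possible.

The evidence comes from small groups of male mice, and neither the novelty trigger nor its effect on anxiety scores has been quantified, so let your recordings decide. If the cohort is epileptic, consider earlier testing or acute reversible inhibition in new animals, with EEG in either case.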